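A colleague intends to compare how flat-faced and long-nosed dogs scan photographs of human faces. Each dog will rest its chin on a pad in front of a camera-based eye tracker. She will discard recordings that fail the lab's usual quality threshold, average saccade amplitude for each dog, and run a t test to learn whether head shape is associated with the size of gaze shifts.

My review asks for one addition, because a threshold can pass every dog while leaving one group less well tracked. In children with and without ADHD doing virtual reality search, a significant saccade difference can turn inconclusive once unequal sample loss is modeled, even with most recordings missing about 1% or less. That has not been established in dogs, so it needs checking here.

She should calculate each dog's percentage of invalid samples during face viewing and plot it by group. If the groups differ, she should fit amplitude on group, then on group plus that percentage as a continuous term, and publish both estimates with confidence intervals. This applies even if head shape itself causes the loss, since the gaps could still distort amplitude. Nobody has tested which fit is closer to the truth, so the second is a sensitivity check.

If the estimate and interval hardly move, she can say the difference survives adjustment for overall loss. Weakening would not prove an artifact. If the effect shrinks markedly or turns inconclusive, or the groups' losses do not overlap, she should write that this analysis cannot separate head shape from tracking quality.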